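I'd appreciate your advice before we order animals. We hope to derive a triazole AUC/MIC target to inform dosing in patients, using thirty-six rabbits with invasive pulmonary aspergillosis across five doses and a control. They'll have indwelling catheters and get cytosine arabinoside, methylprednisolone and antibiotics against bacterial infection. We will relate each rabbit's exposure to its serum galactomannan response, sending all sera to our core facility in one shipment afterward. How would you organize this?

Make it three shipments, and get the first two sets of results back before you inoculate. Some rabbits prepared like yours have an index above 3 beforehand and remain flat for the whole experiment. Their responses can't be interpreted, and counting them as treatment failures could distort your target. This hasn't been studied systematically, but it can cost about a third of the response data. Screening will show whether your colony is affected.

The readings are likely to be false positives, of unresolved origin. Certain rabbits may carry the signal in, or preparation may introduce it, so cover both possibilities.

1. Send serum from every rabbit on arrival, and resample positives while they acclimatize.
2. Send another set after preparation, and wait for results before assigning doses. Reject any rabbit above 3. Retest lower positives, as there is no validated screening threshold.
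3. If an animal stays positive from arrival, try substituting a screened reserve, and investigate the supplier and feed. You will need extra rabbits, and it remains to be shown that substitution prevents the loss.
4. If an animal becomes positive only after preparation, assay the drugs and catheter fluids and review the diet first. Otherwise its replacement might go the same way.
5. Send the later sera from confirmed negatives together at the end.

If a high baseline comes to light after inoculation, retain that rabbit in the pharmacokinetic model and remove its galactomannan data. Don't correct by subtraction, which would make it look fully suppressed. Decide exclusions from pre-inoculation values alone and list them per group. Before fitting exposure against response, verify that galactomannan climbs in the remaining controls and that every dose has enough animals left.

If both screens are entirely clear, keep the check in future runs with just a few reserves. For this run, make a negative result in hand a condition of inoculation.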